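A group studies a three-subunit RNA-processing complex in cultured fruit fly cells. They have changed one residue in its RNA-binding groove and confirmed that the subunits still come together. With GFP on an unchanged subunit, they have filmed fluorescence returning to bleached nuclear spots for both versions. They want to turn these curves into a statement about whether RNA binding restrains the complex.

Recovery rates mostly reflect contacts with slow partners. Free diffusion varies roughly with the inverse cube root of mass, so even tripling mass slows it only about 1.4-fold.

Suppose the complex moves only while unbound and exchanges rapidly. If R and Q are its bound-to-free ratios for RNA and for other anchors, its apparent diffusion coefficient is D = Dfree/(1 + R + Q).

Lowering either term raises D, so comparing curves cannot reveal which contact was lost. An assembly test measures neither term. Each needs its own evidence.

To test Q, purify both complexes through an unchanged subunit and blot for endogenous partners, such as RNA polymerase II. Compare partner per recovered complex across replicates, and replace any mutant that loses those contacts. To test R, measure RNA binding directly and assay processing against wild type, since a groove substitution may leave both intact.

Then estimate D ≈ 0.22w²/t½ from the circular spot's radius and half-recovery time. A faster validated mutant implicates RNA binding, while an unchanged one suggests that it contributes little.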